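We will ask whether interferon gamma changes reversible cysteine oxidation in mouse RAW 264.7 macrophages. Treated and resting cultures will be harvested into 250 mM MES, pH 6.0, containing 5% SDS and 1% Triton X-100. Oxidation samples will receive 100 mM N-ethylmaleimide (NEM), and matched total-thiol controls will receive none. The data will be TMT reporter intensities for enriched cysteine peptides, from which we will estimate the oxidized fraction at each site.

These lysates will already be in a buffer suited to SP3, the ethanol-induced capture of protein on carboxylate magnetic beads. Mouse cell protein binds efficiently from it at pH 6.0, including in 100 mM NEM. A preliminary shift to alkaline pH would lengthen the procedure needlessly, so both sample types will be loaded unadjusted.

Following DNA shearing and 30 minutes at 55 °C, each 200 µl portion containing 200 µg of protein will receive 40 µl of beads (50 µg/µl) and 400 µl of absolute ethanol. The beads will be mixed, separated and washed twice with 80% ethanol. Digestion will use trypsin and Lys-C, each at 1:100, in 50 mM HEPES, pH 7.7. The digest and a repeat elution will be pooled, and later steps will be sized for about 100 µg of peptides.

After reduction, thiol enrichment and labeling in mildly alkaline buffer, each site's blocked-sample intensity will be divided by its total-thiol intensity at equal input. We will compare these fractions between treatments, with independent cultures as replicates.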